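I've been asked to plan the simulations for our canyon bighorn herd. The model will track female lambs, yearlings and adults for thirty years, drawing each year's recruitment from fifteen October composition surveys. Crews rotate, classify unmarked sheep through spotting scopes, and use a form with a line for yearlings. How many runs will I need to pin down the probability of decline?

Every draw will rest on different people's judgments about similar-looking animals. If a denominator takes in a changing number of outsiders, the ratio runs low and wobbles for reasons unrelated to biology. Resampling preserves both faults.

Our crews probably call some yearlings of each sex ewes, whatever lines the form offers. If I apply lambs per ewe to adults only, I risk a very precise overestimate of the chance of decline, with differences between observers passing for good and bad years.

So the inputs come first. I'll recalculate each October's ratio as R = lambs / (ewes + every yearling, sexed or not), which no swap between those categories can alter. In the model, female lambs will be 0.5 × R × (A + 2Y), using that same October's adult and yearling females. The yearlings aren't breeding. Doubling them rebuilds the survey's denominator, assuming that crews meet as many young males as females. With that coded, I'll do 10,000 runs, which holds the simulation's standard error to half a percentage point or less.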